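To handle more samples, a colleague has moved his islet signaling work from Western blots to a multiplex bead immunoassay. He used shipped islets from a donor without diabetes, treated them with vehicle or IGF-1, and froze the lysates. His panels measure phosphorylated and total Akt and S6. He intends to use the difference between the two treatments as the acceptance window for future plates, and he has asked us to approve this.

Add wells treated with both IGF-1 and MSDC-0160 before fixing the window. Human islets often arrive with overactive mTOR/S6K1, which suppresses the IRS proteins linking the receptor to Akt, even when the donor had no diabetes. His two treatments could then read almost alike on a perfectly good assay. Changing the detector cannot recover phosphorylation that never happened, and extra ligand may not overcome a block downstream of its receptor.

With the next shipment, he should prepare groups of 150 islets in medium containing serum. They should receive vehicle, IGF-1 at 100 ng/mL, the mTOR-damping sensitizer, or the pair, for 90 minutes at 37°C. He should try MSDC-0160 at 10, 20 and 50 µM, then wash cold and lyse in kit-compatible buffer with phosphatase and protease inhibitors.

After normalizing to total Akt, he should select the lowest dose at which the pair clearly beats vehicle and IGF-1 at Thr308 and Ser473. Phospho-S6 relative to total S6 should drop.

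Not every laboratory sees this behavior. He should check several donors and retain his simpler control if it responds consistently.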